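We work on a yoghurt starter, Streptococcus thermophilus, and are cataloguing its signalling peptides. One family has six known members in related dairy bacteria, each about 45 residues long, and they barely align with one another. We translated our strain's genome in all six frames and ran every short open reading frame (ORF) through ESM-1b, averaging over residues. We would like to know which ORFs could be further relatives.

Averaging gives each peptide one vector, which has a length as well as a direction. For a query q and an ORF x separated by angle θ,

‖q − x‖² = (‖q‖ − ‖x‖)² + 2‖q‖‖x‖(1 − cos θ).

Cosine similarity sees only θ. A genome supplies thousands of unrelated ORFs, and those that happen to point the right way can bury a true relative for every query. Lost length is a plausible, untested reason for such misses. Setting both lengths to one reduces the expression to 2(1 − cos θ), so normalizing brings back the cosine ranking.

Therefore keep the vectors unscaled, embed the six full-length peptides identically, and sort ORFs by ascending Euclidean distance or Manhattan distance, Σ|qᵢ − xᵢ|. Inspect those that come first or second for several queries.

Support for this is limited to microcins, and other labs report mixed results, so let a control choose your metric. Add the known peptides to the whole-genome set, exclude self-matches, and require that they retrieve one another in the top five. Until they do, an empty shortlist says little about absence.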